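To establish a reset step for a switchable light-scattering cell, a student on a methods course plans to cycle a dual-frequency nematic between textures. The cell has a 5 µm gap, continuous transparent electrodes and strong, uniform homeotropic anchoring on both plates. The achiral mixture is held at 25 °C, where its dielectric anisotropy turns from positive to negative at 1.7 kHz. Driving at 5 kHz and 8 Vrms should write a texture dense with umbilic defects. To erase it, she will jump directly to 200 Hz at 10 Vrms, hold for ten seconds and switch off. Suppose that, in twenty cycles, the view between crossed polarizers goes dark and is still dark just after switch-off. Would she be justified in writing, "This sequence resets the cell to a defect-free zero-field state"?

The claim requires that darkness mean uniform vertical alignment, and that this alignment persist without the field.

At 5 kHz the anisotropy is negative, so the director tilts away from the plate normal. No azimuth is preferred, and umbilics form where the tilt direction winds around a point. Their cores are continuous, with the director remaining vertical, so they are not singular defects that must find partners to annihilate. They cease to exist when the surrounding tilt returns to zero.

At 200 Hz, well below the crossover, the anisotropy is positive, and both field and anchoring favour that return. Continuous electrodes leave no undriven gaps within the active area. With a typical rotational viscosity of 0.2 Pa s and an elastic constant of 15 pN, even unaided relaxation across 5 µm has a time constant of about 30 ms. Ten seconds is hundreds of times longer. Any modest heating during writing would raise the crossover frequency, leaving 200 Hz safely on the positive side.

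The abrupt jump could drive backflow and briefly tip some regions the wrong way, forming walls or loops. A strong field could squeeze these until they were hard to see, so darkness under voltage alone would be incomplete evidence. After switch-off, however, a squeezed distortion would either unwind or widen and transmit light, on a timescale of tens of milliseconds. The view remaining dark to the observer tests this possibility. A tilted region could also look dark if it lay along a polarizer axis, but remnants of umbilics, walls and loops span many azimuths and would show bright portions.

The last possibility is that a texture returns later. That would need something to drive the director away from vertical, such as chiral twist or competing surface alignment. The mixture is achiral, and the anchoring is strong, uniform and homeotropic on both plates, so the uniform vertical state has the lowest elastic energy. It is also the state the erasing field produces, and removing the field leaves no torque to disturb it.

Given the supposed result in all twenty cycles, she would be justified in writing the sentence for this cell under these conditions, and the sequence can be used as planned.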